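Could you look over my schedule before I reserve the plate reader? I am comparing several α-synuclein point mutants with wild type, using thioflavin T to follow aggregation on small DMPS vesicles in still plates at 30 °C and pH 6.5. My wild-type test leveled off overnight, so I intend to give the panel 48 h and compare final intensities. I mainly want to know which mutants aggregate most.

Reserve 25 days. Wild type is a poor guide to the mutants, which can spend 200–300 h at baseline or on intermediate steps and then exceed its signal by a factor of 50 or more. Your weakest sample on day two could finish strongest.

1. Record for no less than 400 h, with 600 h available. Use a nonbinding plate, foil and 0.01% sodium azide.

2. Lower the gain until your wild-type plateau reads under 1% of maximum, then lock it.

3. Take a circular dichroism spectrum at setup. Harvest spare wells at 200, 400 and 600 h for spectra and electron microscopy, as fibrils can mature while the dye signal stands still.

4. Continue past 400 h unless everything has risen and stayed level for roughly 100 h. Flag anything unfinished.

5. Compare mutants at several common times, and check late increases against structure and a separate protein batch.

6. To learn which aggregates most, measure the protein left in solution, since intensity cannot tell you.

Only one laboratory's experience supports these durations, so extend them if your slowest mutant requires it.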